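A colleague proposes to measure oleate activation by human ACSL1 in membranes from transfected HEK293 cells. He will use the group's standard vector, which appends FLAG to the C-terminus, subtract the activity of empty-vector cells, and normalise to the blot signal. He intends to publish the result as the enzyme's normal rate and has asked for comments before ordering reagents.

An acyl-CoA synthetase's measured activity can depend heavily on how it is tagged. For human ACSL6 isoform 2 in E. coli membranes, a C-terminal S-tag gives roughly tenfold lower activity than N-terminal hexahistidine. Laboratories report mixed results, and a loss is not established for FLAG, ACSL1 or mammalian cells. His plan needs a check, since subtraction and normalisation would leave any tag effect intact.

I recommend starting with an N-terminal tag on the full-length protein and a native C-terminus. Is that certain to work? No. The ACSL6 difference might stem from the particular tag, and an N-terminal tag could itself alter activity.

He should therefore transfect untagged, N-FLAG and C-FLAG versions separately in one vector. Three independent membrane preparations should be assayed at 5 μM and saturating oleate, with background subtracted and one anti-ACSL antibody used for normalisation. Untagged activity must clearly exceed the empty-vector level.

If C-FLAG matches untagged, he can keep his vector. If only N-FLAG matches, he should switch, and if neither does, he should publish the untagged rate.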